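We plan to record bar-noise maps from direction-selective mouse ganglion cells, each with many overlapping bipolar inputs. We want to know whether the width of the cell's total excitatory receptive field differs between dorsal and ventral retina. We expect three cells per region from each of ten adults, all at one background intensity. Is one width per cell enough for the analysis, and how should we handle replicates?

**Best answer:** One width condenses many inputs, and condensing can bury differences among them. Likewise, purifying all copies of a protein complex hides a change in the few bound to an enzyme.

That matters when explaining direction selectivity. In models, inputs alike in timing can produce it through size, orientation or surround, with no recognisable sign in the combined map, so that question requires mapping each in space and time.

Your cells may well hide such differences. But the total field is the very quantity you want, and its width is the same fact whichever inputs built it. Use the ordinary maps. Take width at half maximum at the time of peak response, average cells within each region and animal, and analyse the ten paired differences.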